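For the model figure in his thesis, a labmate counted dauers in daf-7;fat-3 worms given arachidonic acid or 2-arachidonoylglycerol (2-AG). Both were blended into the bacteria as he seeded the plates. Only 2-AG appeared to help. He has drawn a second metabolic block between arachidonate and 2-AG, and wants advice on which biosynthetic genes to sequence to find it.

The sequencing should wait, because the proposed block may be a difference in delivery. Free arachidonic acid added at seeding can leave these worms unrescued even though they are able to make 2-AG. Supplied as methyl arachidonate, the same fatty acid restores 2-AG and lowers dauer formation.

He should mix 5 µL of 100 mM methyl arachidonate in ethanol into the bacteria for each 10 mL plate just before seeding, giving 50 µM over the agar. Matched ethanol, free acid and 2-AG plates belong alongside it, since the evidence on chemical form is limited to that dose. With cholesterol at 13 µM, he can score after 72 hours at 20°C and measure 2-AG in washed worms by LC-MS/MS.

If the ester brings 2-AG back, the extra block comes out of the figure. That still would not identify the active molecule, because 2-AG can also be hydrolysed to release arachidonate. Testing noladin ether, a non-hydrolysable analogue, would help him decide where the final arrow belongs.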